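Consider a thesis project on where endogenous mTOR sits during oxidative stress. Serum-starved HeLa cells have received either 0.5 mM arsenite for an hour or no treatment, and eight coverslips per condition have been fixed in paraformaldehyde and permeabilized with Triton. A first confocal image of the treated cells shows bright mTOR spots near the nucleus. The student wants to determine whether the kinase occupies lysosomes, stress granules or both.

The design follows from how a spot becomes bright. After background subtraction, the specific signal from antibody a in compartment c is approximately

S(a,c) = g(a) × d(a,c) × M(c).

Here M is the local mTOR concentration, g is the gain from labeling and imaging, and d is the fraction of mTOR that the antibody detects in that place.

A single stain maps M only if d is similar everywhere. For Cell Signaling 7C10, detection is good at lysosomes and poor in granules. Santa Cruz sc-1549-R reveals granules but can make lysosomes look empty. A dark compartment can therefore mean either low M or low d. Knockdown cannot distinguish these, because removing undetected protein changes nothing in the image. Each compartment thus needs an antibody known to work there.

1. For each condition, stain one coverslip with 7C10 and LAMP1, and a matched one with sc-1549-R and G3BP1. Both mTOR antibodies are rabbit, so a secondary antibody would merge their signals on a shared coverslip.
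2. Draw masks from the markers. Expect lysosomes to gather near the nucleus in most treated cells, with granules outside those clusters.
3. Calculate E = mean signal in the mask / mean signal in nearby cytoplasm, using 7C10 for lysosomes and sc-1549-R for granules. Values above one indicate enrichment.
4. Interpret each E separately. The ratio cancels g but leaves d unknown, so it cannot give either compartment's share of total mTOR.
5. Stain another pair for Raptor. M counts mTOR regardless of its partners, and arsenite sends Raptor to granules while 7C10 signal persists on lysosomes.
6. Test both antibodies in mTOR-depleted cells, since the equation assumes specific binding.

The differences in d are known only qualitatively. Epitope accessibility is an untested explanation, and cross-reactivity is still possible, which makes the last step especially important for granules.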